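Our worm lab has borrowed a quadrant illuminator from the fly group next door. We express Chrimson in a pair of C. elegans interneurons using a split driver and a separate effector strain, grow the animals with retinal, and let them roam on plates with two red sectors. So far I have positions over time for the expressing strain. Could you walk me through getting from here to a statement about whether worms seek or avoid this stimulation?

The most important addition is a measured baseline. In Drosophila, empty split-GAL4 animals carrying the effector can be repeatably attracted to red light although empty conventional GAL4 animals are not. The evidence is sparse even in flies and does not tell us what worms will do. It does mean that an even distribution cannot be assumed neutral: if your controls favor the light, a strain scoring zero may be avoiding the stimulation.

1. Build the closest empty control, with both driver halves lacking their cell-specific regulatory elements and with the same effector. Match the background and, if possible, the insertion sites. An empty one-piece driver is no substitute, and worms grown without retinal are only a supplement.
2. Grow both strains to the same stage with the same retinal supply. Alternate their plates within each session at identical light settings.
3. Decide beforehand how small an effect would be unimportant, and choose a scoring window late enough for crawling worms to redistribute.
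4. Light one pair of sectors, allow a rest, and light the other pair. This cancels a preference for location while leaving any preference for light.
5. Calculate PI = (worms in light − worms in dark) / total, averaging both periods into one value per plate.
6. Calculate ΔPI = mean experimental PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each strain's standard deviation and n is its number of independent plates. Adjust for multiple comparisons if you add strains.
7. Report relative approach for a reliably positive difference and relative avoidance for a reliably negative one. Conclude that there is no meaningful effect only if the confidence interval lies inside your chosen margin.
8. Overlay the strains' time courses and check the control across days. Confirm a hit with another driver and inspect expression elsewhere. For a null result, a known effective driver verifies stimulation, though it cannot supply the baseline.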